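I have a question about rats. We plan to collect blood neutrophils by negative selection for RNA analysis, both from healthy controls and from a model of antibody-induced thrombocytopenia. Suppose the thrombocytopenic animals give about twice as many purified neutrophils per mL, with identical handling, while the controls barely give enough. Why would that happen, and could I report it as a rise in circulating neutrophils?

Reporting a rise would confuse what you recover with what circulates. Negative selection can yield far fewer neutrophils from untreated donors than from platelet-depleted ones, but that is apparently known only in mice carrying human FcγRIIA, so in rats it is a possibility to test. Even in those mice the cause is open. Platelet-bound neutrophils may be discarded, or depletion may raise blood counts, perhaps through inflammation. Yield per mL cannot tell you which.

Using neutrophil and platelet markers validated for rats, count neutrophils and their platelet-positive share before and after selection in both groups. Higher starting counts with similar fractional recovery would support a circulating rise. Similar starting counts, with common aggregates and poorer recovery in controls, would point toward selection loss. Both could contribute. Poor recovery with few aggregates calls for checking the kit and handling.

For simply harvesting cells, common aggregates and limiting yield would justify piloting depletion. Your controls must keep their platelets, so leave them untreated and base any claim about circulating numbers on whole-blood counts.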